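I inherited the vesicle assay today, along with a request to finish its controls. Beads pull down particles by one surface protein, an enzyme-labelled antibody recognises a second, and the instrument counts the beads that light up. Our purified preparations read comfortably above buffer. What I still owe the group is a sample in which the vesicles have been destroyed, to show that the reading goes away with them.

What actually gets counted? Anything bearing both proteins, including scraps of membrane. Tween-20 probably multiplies those scraps, which would explain why 15% can nearly triple the signal. I need pieces that rarely hold both markers.

So I'll leave detergent out, sonicate a cooled aliquot for about 20 minutes, and read it against an equal untreated input. In enzymes per bead, (sonicated − blank)/(untreated − blank) should approach zero. Support for that timing is slim, so I'll first try 0, 5, 10, 20 and 30 minutes and take the earliest plateau near background.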